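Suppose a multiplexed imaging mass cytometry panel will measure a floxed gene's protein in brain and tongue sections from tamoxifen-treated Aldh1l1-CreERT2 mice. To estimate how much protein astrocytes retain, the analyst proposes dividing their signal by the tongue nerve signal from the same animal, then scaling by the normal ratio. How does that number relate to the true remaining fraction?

A hasty ratio could understate deletion, because this driver can lower nerve protein too. That is known for Cav2 in tumor-bearing tongue with line C001288, so check your target.

Assume Schwann cell recombination, the likely cause, with first-order decay and constant axonal signal. If these cells supply fraction f of nerve signal and fraction r lose both alleles, nerves retain N = 1 − f × r × (1 − 2^(−t/h)) at time t after deletion, for half-life h. True astrocytic retention A then reads as A/N, which is inflated.

Instead, compare each tissue with tamoxifen-treated Cre-negative littermates.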